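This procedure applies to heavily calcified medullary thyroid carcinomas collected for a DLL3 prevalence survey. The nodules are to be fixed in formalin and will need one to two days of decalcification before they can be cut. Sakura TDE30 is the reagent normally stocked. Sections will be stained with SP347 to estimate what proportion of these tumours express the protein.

1. Prepare Kristensen solution by mixing 8 N formic acid and 1 N sodium formate 1:1. It causes no detectable DLL3 loss in cell blocks over 24–48 hours, whereas TDE30 weakens their staining. Thyroid tissue may respond differently, hence the following check.
2. Select known low-positive and negative tissues. The negative matters because prolonged TDE30 can also create membranous staining, so far noted in just one cell line and to an unknown degree.
3. Fix both in formalin for 24 hours. Do not use Cytolyt, which lowers the signal itself.
4. Cut each in two, and decalcify only one piece, for the longest time permitted. Its partner supplies the baseline.
5. Stain every piece with SP347 and a negative reagent control, which exposes detection background.
6. Compare pattern and intensity. Fresh staining in the negative would inflate prevalence, while weakening of the low-positive would deflate it.
7. Score the nodules normally if both controls are unaffected. If not, set aside membranous-only, weak and negative results, and request uncalcified tumour before calculating prevalence.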